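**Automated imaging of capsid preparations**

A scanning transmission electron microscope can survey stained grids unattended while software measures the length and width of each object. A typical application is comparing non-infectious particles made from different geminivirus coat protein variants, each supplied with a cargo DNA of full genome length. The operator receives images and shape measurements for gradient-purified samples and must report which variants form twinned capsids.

The customary filter accepts anything about twice as long as it is wide, but this also admits doubles, which are two unfused isometric shells. Given full-length DNA, a variant incapable of twinning can produce these abundantly, and they band like wild-type particles.

Use the filter only to find candidates. Review them blind beside a matched wild-type preparation, accepting as geminate only those divided by a straight line across the full width. Record pairs of rounded outlines as doubles, and divide the geminate count by the total of geminates, doubles and singles.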